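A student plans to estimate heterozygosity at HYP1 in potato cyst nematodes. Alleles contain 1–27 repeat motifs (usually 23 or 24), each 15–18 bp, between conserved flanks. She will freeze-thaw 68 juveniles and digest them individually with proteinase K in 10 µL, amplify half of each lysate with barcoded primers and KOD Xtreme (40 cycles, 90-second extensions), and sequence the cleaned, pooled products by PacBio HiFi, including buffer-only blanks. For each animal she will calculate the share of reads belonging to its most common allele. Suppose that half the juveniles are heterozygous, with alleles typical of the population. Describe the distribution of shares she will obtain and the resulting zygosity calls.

Consider what happens to the two alleles on their way from animal to read. A juvenile has several hundred nuclei, so once freezing and proteinase K have opened it, and the protease has been heat-inactivated as usual, half the lysate should hold roughly a hundred or more copies of each. Sampling then shifts their balance by only a few percentage points. Dropout would require lysis so poor that just a handful of copies enter the reaction, which should be exceptional.

In the PCR, a much shorter allele could outrun its partner. However, typical alleles have 23 or 24 motifs, so they differ by at most about 18 bp in a repeat region of roughly 400 bp. They share primer sites, and both have ample time to finish in 90 seconds. Even a 1% advantage over 30 effective cycles gives only about 57:43, whereas 90:10 needs nearly 8% per cycle. That could happen with a rare, very short allele, but is unlikely for typical pairs.

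In the late cycles, abundant strands can reanneal out of register or with the other allele, producing slipped products, chimeras and heteroduplexes. Together with sequencing errors, these will lower the top allele's share. Motifs this long slip much less than microsatellites, though, and the artefacts should be spread among minor variants, none rivalling a true second allele.

She should therefore see two clusters of about 34 animals each, less any failed reactions. As rough estimates, homozygotes will sit at 85 to 100%, and heterozygotes at 45 to 60% with a second allele close behind. A cutoff in the gap, around 70 to 75%, should recover heterozygosity near one half. She should define alleles by denoised sequence, since equal-length alleles can differ in their motifs, and use the remaining lysate to repeat any intermediate or weakly amplified samples.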